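Where does a signal go when a model has no place for it? In MRI measurements of brain blood flow, it goes next door. The usual analysis assumes that magnetically tagged water contributes nothing from cerebrospinal fluid. It does contribute, and adjacent grey matter is awarded more flow than it has.

Chemists face the reverse problem when they bounce neutrons off soapy films. They fit one structure to several isotopic recipes, yet patches beneath the surface can be undetectable in one, possibly because deuterium changes their assembly. Insisting on those patches can warp the other layers. Whether a component is forbidden or compulsory, the remaining estimates pay for it.

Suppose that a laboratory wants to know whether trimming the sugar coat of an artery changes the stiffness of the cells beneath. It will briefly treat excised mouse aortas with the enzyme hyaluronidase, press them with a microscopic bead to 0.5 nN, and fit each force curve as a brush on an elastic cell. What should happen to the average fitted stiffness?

Here the compulsory component is the brush, and wherever it is missing, other numbers must cover for it. Like the films, sites on an excised artery don't all carry the same layers. And like the fluid's signal, a bare cell's stiffening under pressure has nowhere proper to go. It emerges as a short, fictitious brush on a cell several times stiffer. Digestion exposes more sites, so expect apparent stiffening even if no cell changes.

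The remedy is to classify the curves first. A two-component Gaussian mixture, applied to the logarithms of length and deep-indentation stiffness, separates long, soft, covered sites from short, stiff, bare ones. Digestion should alter the clusters' membership while leaving their centres similar. Compare stiffness within each class, using the deep fit for covered sites and the near-contact fit for bare ones. Report coverage by itself, and quote length only for covered sites.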